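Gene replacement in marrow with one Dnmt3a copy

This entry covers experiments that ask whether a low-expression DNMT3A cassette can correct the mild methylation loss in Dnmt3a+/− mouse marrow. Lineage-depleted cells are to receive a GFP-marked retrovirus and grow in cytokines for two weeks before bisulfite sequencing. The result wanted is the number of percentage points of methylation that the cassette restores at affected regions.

Subtracting fresh marrow from the final reading would assign to the cassette anything that happened because of culture. Dnmt3a R878H/+ and Dnmt3b-null mouse marrow cells, which both retain functional DNMT3A, have more methylation at their hypomethylated regions after two weeks with empty vector alone. The drift is untested in Dnmt3a+/− cells, so this procedure measures the baseline within the experiment.

1. Reserve fresh whole marrow from heterozygous and wild-type mice, and define the hypomethylated regions by comparing them. This ties the region list to the defect in the animal.

2. Divide each heterozygous donor's depleted cells into three. Using one pool keeps differences between mice out of the comparison between constructs.

3. Transduce the portions in parallel with empty backbone, the test cassette and a standard wild-type DNMT3A1 vector. The backbone reveals any background gain, and DNMT3A1 shows whether the assay can detect rescue.

4. Use the same medium, cytokines and feeding schedule throughout. The empty-vector cells can stand in for the background only if they share the other cells' history.

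5. Sort GFP-positive cells from all arms on day 14. A control collected earlier would miss any change over the remaining days.

6. Bisulfite-sequence every arm and score the regions from step 1. Choosing regions separately for each arm would make the averages incomparable.

7. Subtract fresh heterozygous marrow from empty vector to size any drift, and empty vector from wild type to find the room left for correction. Base donor numbers for repeat runs on that remaining gap, because a mild defect leaves little room to begin with.

8. Subtract the empty-vector value from the cassette value within each donor. This step matters most, because it keeps background gain from being counted as correction. Enter the mean of these differences, with its confidence interval, as the methylation restored by the cassette.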